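Pooled stem cell screens are meant to find the factors that drive differentiation, and I'd like you to think about how they go wrong. Potent factors act within a day, but their cells then divide slowly and die more often. Wait several days, and unchanged neighbors have crowded out the best hits.

Worm biologists meet a related difficulty when asking whether a DNA-unwinding enzyme has assembled on chromosomes. If it assembles but stays inactive, it can disappear before they look at mitosis, perhaps through instability, and they conclude that it never formed. Both groups arrive after their evidence has left. Now to your project.

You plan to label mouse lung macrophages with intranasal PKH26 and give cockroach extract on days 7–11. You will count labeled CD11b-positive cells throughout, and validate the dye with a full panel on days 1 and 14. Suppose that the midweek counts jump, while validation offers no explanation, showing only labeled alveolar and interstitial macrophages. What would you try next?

Your detailed look comes three days after the last stimulus, which allows time for the responsible cells to go the way of those lost hits or that inactive enzyme. With dust mite, dendritic cells carry the dye for a while during challenges, possibly from swallowing labeled cells. Many express CD11b. Whether cockroach extract does this needs testing, but if so, you could mistake their contribution for resident proliferation.

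I would put the next animals into day 8 and day 11 or 12, with three or four labeled, exposed mice each time, labeled saline controls and one exposed mouse without dye. Use CD64 and MerTK to tell macrophages from dendritic cells, then record labeled numbers and fractions. Negative monocytes and granulocytes won't clear the dye, and neither will one negative day. Don't lower the dose just because interstitial macrophages are labeled, but measure their starting fraction. Then see whether the jump remains with dendritic cells strictly excluded.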